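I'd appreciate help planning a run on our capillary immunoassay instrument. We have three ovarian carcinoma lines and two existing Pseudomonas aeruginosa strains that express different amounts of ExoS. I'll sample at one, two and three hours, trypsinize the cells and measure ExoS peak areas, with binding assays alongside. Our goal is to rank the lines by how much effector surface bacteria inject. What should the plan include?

Your peaks will measure protected, cell-associated ExoS, and ranking injection takes more than that. On blots, the rat carcinoma lines MTC and MTLn3 differ several-fold in protected ExoS, and their uptake differs similarly despite about equal binding. Capillaries can't distinguish delivery routes either, so check uptake in your panel.

Set up slides for every line, time and strain, since ExoS itself alters uptake. Two-color staining is one serviceable option. Mark external bacteria with an anti-lipopolysaccharide antibody, fix, permeabilize and mark all bacteria with another fluorophore. Confirm that labeled bacteria in unpermeabilized wells carry both. Using several independent infections, examine about 150 cells per condition and record those bacteria with only the second fluorophore as internal.

Then compare between-line ratios of internal bacteria per cell with peak-area ratios. If they rise together, don't normalize one to the other. Internal bacteria could be adding ExoS, or Rho/ROCK activity could be raising uptake and injection independently, and these data won't choose between them.

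Rank injection only if internal bacteria are essentially absent throughout and binding and viability match. Otherwise, rank protected ExoS, show the counts beside it and leave the route open.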